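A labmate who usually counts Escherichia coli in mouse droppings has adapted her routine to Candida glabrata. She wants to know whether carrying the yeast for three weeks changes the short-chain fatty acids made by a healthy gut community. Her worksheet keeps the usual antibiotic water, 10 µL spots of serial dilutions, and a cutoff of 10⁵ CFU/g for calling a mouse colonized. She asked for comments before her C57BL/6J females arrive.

The antibiotic is the most important thing to remove, since it would change bacterial fermentation before the yeast had any effect. Chow-fed mice on plain water can carry C. glabrata for 21 days after one gavage of 10⁸ cells. The cecal burden is then around 10³ CFU/g, so her cutoff is about a hundred times too high.

Her spots are also too small. She should homogenize 50 mg in 1 mL and spread 0.1 mL undiluted on chromogenic Candida agar. Each colony then represents 200 CFU/g. Even a carrier may give only a handful, making replicate plates worthwhile.

She should not count on carriage, though. It has been shown to last this long in only one facility, and untreated mice in others can clear the yeast in days, with no established explanation. Before booking metabolite analysis, she should follow stool from several untreated cages and culture ceca on day 21. She needs a lasting plateau in most mice and negative, separately housed saline controls. Loss despite live inoculum and sensitive plating should be taken as real.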